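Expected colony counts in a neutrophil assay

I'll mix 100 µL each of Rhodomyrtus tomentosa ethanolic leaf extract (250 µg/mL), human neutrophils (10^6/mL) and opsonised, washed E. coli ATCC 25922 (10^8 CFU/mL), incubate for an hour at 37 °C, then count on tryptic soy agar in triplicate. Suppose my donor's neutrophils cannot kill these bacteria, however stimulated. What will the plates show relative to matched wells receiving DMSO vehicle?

Mixing the three equal volumes gives about 83 µg/mL extract, with 10^5 neutrophils and 10^7 bacteria in 300 µL. Since the neutrophils cannot kill, any difference from vehicle must arise by another route.

Suppose the extract wells gave fewer colonies while the vehicle wells looked normal. The step that DMSO cannot check is direct action of the extract on the bacteria, which would be mistaken for enhanced neutrophil killing. Rhodomyrtus tomentosa leaf extract is indeed antibacterial, but its potency, largely due to rhodomyrtone and related acylphloroglucinols, is against Gram-positive organisms. E. coli is protected by its outer membrane and efflux pumps, and is generally unaffected at concentrations well above this one. To mislead, 83 µg/mL would have to kill or substantially stall a dense E. coli suspension within an hour, which is unlikely. Washing after opsonisation removes free complement that might otherwise help to breach the outer membrane, and dilution before plating makes carry-over onto the agar negligible.

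A second unseen route is clumping, because leaf tannins can aggregate bacteria and each aggregate forms one colony. Halving the count would require the average colony-forming particle to contain twice as many cells, even after mixing and serial dilution. Tannins are only a fraction of this dilute extract, so an effect of that size is also unlikely. A well containing extract and bacteria without neutrophils would check both routes.

The plates should show essentially the same counts for extract and vehicle, with relative survival near 100%. Both should correspond to the input of about 3.3 × 10^7 CFU/mL, or somewhat more if the medium supports growth during the hour. Plating 100 µL of a 10^-5 dilution would give roughly 30 to 100 colonies in either case.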